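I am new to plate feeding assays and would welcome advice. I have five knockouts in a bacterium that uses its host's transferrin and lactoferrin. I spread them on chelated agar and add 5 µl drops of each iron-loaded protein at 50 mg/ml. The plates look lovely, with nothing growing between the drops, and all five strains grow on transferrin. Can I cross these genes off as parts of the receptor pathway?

Please keep them on your list for now. A strain with no receptor at all might look equally good, since empty agar between drops does not exclude other uptake routes within them. For each protein, plate wild type and its known receptor knockout over a chelator series. Your usable window is wherever that knockout fails and wild type remains vigorous. Repeat your five strains at both edges of each window, alongside that control. Cross off those growing normally throughout. A defect confined to the harsher edge points toward an indirect contribution.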